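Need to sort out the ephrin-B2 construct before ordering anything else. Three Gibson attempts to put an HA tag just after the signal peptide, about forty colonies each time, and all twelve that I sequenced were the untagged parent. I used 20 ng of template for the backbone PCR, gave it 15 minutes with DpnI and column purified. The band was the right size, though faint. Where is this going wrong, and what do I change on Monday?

Parent template is probably surviving DpnI, while your weak PCR gives little to assemble. On Monday:

1. Use 1 ng of template, with an annealing gradient and 3% DMSO. Get a strong band before assembling.
2. Digest with DpnI for two hours at 37°C, then gel purify.
3. Check for 20 to 30 bp overlaps, and assemble 50 ng of backbone with a fivefold molar excess of any short insert.
4. Transform equal backbone without Gibson mix alongside. Similar colony counts mean carryover persists, so replace the DpnI. Two empty plates suggest poor assembly or competent cells.
5. Screen by colony PCR with one HA primer before sequencing.

If the band stays faint, amplify the backbone in two halves overlapping within the resistance gene, or order the tagged region synthesised for restriction cloning.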